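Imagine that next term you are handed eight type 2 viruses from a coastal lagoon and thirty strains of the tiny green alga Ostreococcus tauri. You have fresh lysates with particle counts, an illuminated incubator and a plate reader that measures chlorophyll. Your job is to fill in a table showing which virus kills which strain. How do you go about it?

You test every pair twice. Follow liquid cultures against uninfected controls for 15 days, and also spot 3 µl of the same lysate onto cells in 0.15% agarose, scoring at 7 days. Why bother? Weakly susceptible strains can clear on the plate and show no lysis in the well. On them, liquid alone can miss up to about half of the plate positives. We don't know the cause, and the highly susceptible isolation host can agree in both and give you no warning. So hand in two tables, each with its dose.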